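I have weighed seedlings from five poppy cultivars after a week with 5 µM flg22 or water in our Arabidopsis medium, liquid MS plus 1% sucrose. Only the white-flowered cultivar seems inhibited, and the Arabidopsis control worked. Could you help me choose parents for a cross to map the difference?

Choosing parents now could leave you mapping a medium-dependent difference. Sucrose at 1% can hide poppy's growth response while Arabidopsis still responds. Repeat all five cultivars with and without sucrose, each with peptide or water, matching MS strength and medium changes. Weigh at least eight seedlings per group, in independent runs. Within each cultivar, medium and run, compute 100 × (1 − mean treated weight / mean mock weight). Expect responsive plants to be roughly a quarter lighter without sugar. Pursue differences that persist, and report those that vanish as medium-dependent.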